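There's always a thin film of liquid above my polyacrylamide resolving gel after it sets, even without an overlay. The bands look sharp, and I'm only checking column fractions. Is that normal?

Yes, that's normal, and with sharp bands there is nothing you need to fix. Oxygen from the air inhibits acrylamide polymerisation, so a thin layer at the exposed surface stays liquid while the gel beneath it sets properly. That is why you see it even without an overlay, and your gels are fine for checking column fractions.

Just remove the film before you pour the stacking gel:

- Tip it into your acrylamide waste, wearing gloves, since it contains unpolymerised monomer.
- Rinse the top of the gel briefly with deionised water.
- Tilt the cassette and wick the last drops from one corner with filter paper, without touching the gel, so that the stacker joins cleanly.

An overlay is optional for your purposes. If you ever want a flatter interface for a figure or for closely spaced bands, gently add a few hundred microlitres of isopropanol straight after pouring, then rinse it off once the gel has set.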